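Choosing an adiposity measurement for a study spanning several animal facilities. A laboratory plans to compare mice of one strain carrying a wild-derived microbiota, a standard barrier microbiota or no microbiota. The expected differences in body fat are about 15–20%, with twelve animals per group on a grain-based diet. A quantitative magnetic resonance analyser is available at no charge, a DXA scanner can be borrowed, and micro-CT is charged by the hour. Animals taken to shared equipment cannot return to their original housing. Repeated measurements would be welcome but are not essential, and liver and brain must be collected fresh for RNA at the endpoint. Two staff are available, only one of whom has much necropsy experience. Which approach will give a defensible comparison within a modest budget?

I would use dissected fat pad weights as the primary measure, supported by plasma leptin. The animals are being dissected anyway, and your housing rules make any scan terminal.

The free analyser is tempting, but germ-free mice have an enlarged caecum holding several grams of material, which magnetic resonance can partly misassign to fat. An error of 0.5 g could match your entire expected effect, and it varies too much between mice for a fixed correction.

- Match age, sex and sterilised diet batch. Cull within a fixed two to three hour window, balancing groups across days and standardising transport.
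- Have the experienced person collect blood and remove the brain. The second person takes the liver, freezes the RNA samples within about five minutes and removes the caecum. The experienced person then dissects the gonadal, inguinal and retroperitoneal pads using fixed landmarks, while the second weighs pads immediately to 1 mg and keeps records.
- Weigh the full caecum and measure tibia length. Report individual and summed pads in grams, with tibia length as a covariate, because the caecum distorts percentages of body weight.
- Code the animals and samples, and keep the caecum out of the pad dissector's sight, since its size reveals the group.

Power is tight. Twelve per group gives about 80% power for an 18% difference if the CV is 15%, before cage effects or multiple comparisons, and pads often vary more. Check your colony's variability, use at least four cages per group and specify the main comparison beforehand.

If you need whole-body fat, freeze the carcasses with their pads, minus gut contents, for chemical lipid extraction, which is cheap but laborious. Micro-CT is worth paying for if fat distribution is central, although anaesthesia and delay could affect your RNA results. DXA adds little because it also needs anaesthesia and is affected by gut contents. Magnetic resonance just before the cull is useful for lean mass, which the caecum affects more consistently. Rescanning without the caecum is not a reliable fix for fat, because death and dissection can themselves raise the reading.

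Rehearse on two or three surplus mice and photograph the pad boundaries for reference at the bench.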